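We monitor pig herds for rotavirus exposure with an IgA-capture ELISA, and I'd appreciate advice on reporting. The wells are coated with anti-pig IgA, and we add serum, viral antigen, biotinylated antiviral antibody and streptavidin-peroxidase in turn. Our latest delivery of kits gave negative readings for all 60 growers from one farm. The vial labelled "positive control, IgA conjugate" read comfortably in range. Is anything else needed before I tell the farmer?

Most people would first repeat the plate with the same kit. That catches handling slips, but a defective reagent will simply give the same answer twice.

Your vial's label suggests that it could be biotinylated IgA. Such a control would stick to the coating and bind streptavidin by itself, looking healthy even if the antigen or antiviral antibody had stopped working. This weakness is known from IgM capture, though its frequency is uncertain, and your assay is assembled the same way. Check by running the control with and without those two reagents. If it still develops colour without them, it cannot vouch for them.

Whatever you find, obtain pig serum independently confirmed to contain rotavirus IgA, ideally at a modest but reproducible level. Put it and a negative serum alongside the growers, and keep both in all future runs. Give the farmer negative results only when that positive serum clears the cutoff. If it doesn't, contact the supplier and retest using a proven lot or another validated assay.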